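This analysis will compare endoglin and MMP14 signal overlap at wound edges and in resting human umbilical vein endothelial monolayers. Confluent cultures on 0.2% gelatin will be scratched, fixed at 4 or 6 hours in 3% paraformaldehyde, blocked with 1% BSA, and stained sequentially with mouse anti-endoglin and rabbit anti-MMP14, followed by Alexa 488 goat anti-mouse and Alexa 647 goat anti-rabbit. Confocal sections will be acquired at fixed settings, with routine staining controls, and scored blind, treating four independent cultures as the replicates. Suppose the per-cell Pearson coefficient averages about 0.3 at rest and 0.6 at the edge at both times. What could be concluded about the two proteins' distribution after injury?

A cell beside the scratch may be torn, but it reseals or dies within minutes. By four to six hours, survivors are spreading and migrating, and fixation captures that state before any antibody arrives. Without detergent, staining should mainly reflect accessible surface protein.

Damaged cells or sticky edges could trap both secondary antibodies and create correlated signal. To raise the average coefficient from 0.3 to 0.6, however, trapping would have to supply a substantial share of the signal in many cells. That is unlikely after blocking and washing, and would be conspicuous at the scratch in routine controls lacking primary antibody.

Migrating cells also ruffle, and folded membrane brightens any two surface proteins together. This could contribute, as could stronger staining relative to noise. Both limit claims of specific recruitment, which would need comparison with an unrelated membrane marker, but endothelial lamellae are mostly flat, and ruffles occupy only part of each cell.

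The supported conclusion is that endoglin and MMP14 signals overlap more in wound-edge cells than at rest, with the difference present by four hours and sustained at six. This is consistent with redistribution into shared membrane regions during migration. It does not establish binding, endoglin cleavage or increased expression, and the coefficients do not mean that twice as much protein is colocalised.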